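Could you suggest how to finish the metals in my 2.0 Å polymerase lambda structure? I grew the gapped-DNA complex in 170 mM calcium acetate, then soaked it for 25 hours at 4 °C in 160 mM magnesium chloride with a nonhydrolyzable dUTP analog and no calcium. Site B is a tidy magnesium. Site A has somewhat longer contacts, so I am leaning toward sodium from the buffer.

Refine site A first as 0.7 calcium plus 0.3 magnesium. Calcium from growth can remain the majority there a day later, even with site B fully exchanged, and its bond lengths resemble sodium's. Keep the summed occupancy at or below one, hold B-factors near those of the ligands, and refine B independently. That starting ratio is only thinly supported, so try others and check for an anomalous calcium peak. Choose sodium only if the site scatters no more than a ten-electron ion should.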